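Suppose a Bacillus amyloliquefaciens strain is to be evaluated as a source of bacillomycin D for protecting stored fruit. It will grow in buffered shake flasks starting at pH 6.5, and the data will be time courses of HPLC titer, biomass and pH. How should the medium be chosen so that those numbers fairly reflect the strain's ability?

Begin with 100 mM MOPS, and accept MES only after comparing them. The reason follows from how a titer arises.

Product accumulates according to dP/dt = qX − L, where X is biomass, q is production rate per biomass and L is the rate of loss. Selecting a buffer by pKa assumes that it affects these terms only through pH.

That assumption fails for mycosubtilin in Bacillus subtilis ATCC 6633, where the MES reagent lowers production even with pH fixed. In Landy flasks started at 6.5, the titer in 100 mM MES is around a sixth of that in 100 mM MOPS. For bacillomycin D, this is a possibility to check.

The buffer must therefore be a variable. Grow replicates with each buffer at 100 mM and with none, all from pH 6.5. Since P can rise and fall, follow each lipopeptide, biomass and pH for 72 hours or longer. Since X can differ, compare P/X as well as peak P. These flasks can reveal a penalty without explaining it.

Choose MES if it at least ties both alternatives on both measures, and otherwise choose the stronger alternative.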